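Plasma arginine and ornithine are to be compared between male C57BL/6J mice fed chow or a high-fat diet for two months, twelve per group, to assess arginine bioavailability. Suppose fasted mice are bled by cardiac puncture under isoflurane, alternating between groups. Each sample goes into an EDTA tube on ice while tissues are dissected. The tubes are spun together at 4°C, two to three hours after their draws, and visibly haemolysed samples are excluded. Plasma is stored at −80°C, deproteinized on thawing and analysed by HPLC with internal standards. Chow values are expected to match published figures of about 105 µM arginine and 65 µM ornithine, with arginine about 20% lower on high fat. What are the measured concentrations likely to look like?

Let's follow a sample from the mouse to the column. Fasting limits the influence of the last meal, and alternating groups spreads anaesthesia and time of day evenly. Internal standards cover recovery during analysis, and little will happen at −80°C. But before any of that storage, the blood sits for two or three hours, and its enzymes aren't removed until it is thawed.

That matters for this particular pair, because arginase turns one directly into the other. It can come from damaged blood cells or leak from the liver, where it is very abundant. Does excluding haemolysed tubes deal with it? That only catches substantial red-cell damage, and plasma carrying liver arginase looks perfectly normal. EDTA isn't a dependable block either, since the enzyme holds its manganese tightly.

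So we're relying on ice, which might slow the reaction tenfold or so. Is that enough? Losing just 0.15 µM per minute for 150 minutes removes over 20 µM, which is already the size of your expected diet effect. We don't know the activity in these samples, so I can't rule that out, and conversion can resume during thawing. Standards added afterwards can't recover what was lost.

Would it at least affect both groups equally? Alternating the draws balances the waiting time, but not the amount of enzyme. Two months of high fat can stress the liver and raise circulating arginase, so those tubes may lose more arginine. That would look just like the reduced bioavailability you're testing for. The ratio is especially vulnerable, because converting 25 µM would take 105 and 65 to 80 and 90, dropping it from 1.6 to 0.9.

As written, then, I'd expect arginine below 105 µM and ornithine above 65 µM even on chow, with extra scatter and their sum better preserved than either alone. The size of the shift is uncertain, and the diet difference could be exaggerated, so I wouldn't read these as circulating concentrations.

I'd change the handling before collecting. Spin each tube cold within minutes of its draw, and deproteinize that plasma immediately with acid and internal standards before freezing it.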